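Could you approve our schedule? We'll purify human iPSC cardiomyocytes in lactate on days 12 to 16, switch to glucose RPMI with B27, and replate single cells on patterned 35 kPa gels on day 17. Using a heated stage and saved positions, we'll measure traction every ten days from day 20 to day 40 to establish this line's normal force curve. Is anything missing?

I'd revisit the day 16 switch, because you'll be living with it for over three weeks. A change that perks cells up at once can leave them worse off later, and early inspection won't reveal it. Glucose can give impressive size and force at day 20, followed by earlier weakening and death, particularly on stiff gels like yours. Your "normal" curve could slope downward because of the feed.

Skip the switch. Cells can stay in glucose-free RPMI 1640 with glutamine, B27 plus insulin and 4 mM sodium DL-lactate through replating and on to day 40, with changes every two days. This hasn't held uniformly in other labs, so split your first batch between the media and compare survival and force right to the final session.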